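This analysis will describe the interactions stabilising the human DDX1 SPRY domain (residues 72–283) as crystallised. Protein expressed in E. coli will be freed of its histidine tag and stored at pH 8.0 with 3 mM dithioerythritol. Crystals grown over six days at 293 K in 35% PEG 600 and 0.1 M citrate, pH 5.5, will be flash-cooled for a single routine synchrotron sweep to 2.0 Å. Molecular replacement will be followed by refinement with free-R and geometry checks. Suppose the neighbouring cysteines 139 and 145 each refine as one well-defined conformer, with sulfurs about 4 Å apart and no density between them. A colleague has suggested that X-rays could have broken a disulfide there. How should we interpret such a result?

If you reported two free thiols and were wrong, the failure would have happened during exposure, where free R and geometry checks cannot see it. Both would happily validate a good model of a damaged crystal. Disulfides are among the first groups that X-rays reduce, so your colleague's mechanism is real.

For it to explain this result, though, the bond would have to exist beforehand, break almost completely early in the sweep, and leave both sulfurs in single ordered positions. A routine cryogenic sweep delivers roughly a few megagrays, and the map averages over that exposure. Damage usually appears as a weakened or elongated bridge, smeared sulfur density or alternative conformers. Two well-defined sulfurs at 4 Å, against 2.05 Å for a bond, fit that poorly.

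The starting bond is also unlikely. DDX1 works in the reducing nucleus and cytoplasm, and your protein was stored with dithioerythritol. The reductant could become exhausted over six days, but pH 5.5 leaves little thiolate and slows oxidation considerably. Any appreciable oxidation should again have left some bridging density.

I would interpret Cys139 and Cys145 as reduced cysteines near van der Waals contact, and model them that way. You can say that no disulfide stabilises this site in the domain as crystallised, while leaving open whether one could form under oxidising conditions. A map from the earliest frames, if sufficiently complete, would be an easy reassurance for your colleague, but you do not need another data collection.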